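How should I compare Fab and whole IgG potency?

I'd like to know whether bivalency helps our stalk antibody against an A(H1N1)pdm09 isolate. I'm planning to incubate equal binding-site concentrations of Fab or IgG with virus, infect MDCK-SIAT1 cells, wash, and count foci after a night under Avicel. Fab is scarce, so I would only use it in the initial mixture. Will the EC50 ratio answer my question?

Budget Fab for the overlay too. With some A(H1N1)pdm09 viruses on your cells, at least one stalk antibody works about as well added only in the overlay as present throughout, whereas washing it off raises its EC50 roughly 3- to 17-fold. Your two formats might suffer unequally from washing, which would distort the ratio. Continuous dosing measures inhibition of initial infection and later spread together, so describe the ratio that way. Preincubate as planned, then keep Fab and IgG at their matching concentrations in the Avicel until you fix the plates.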